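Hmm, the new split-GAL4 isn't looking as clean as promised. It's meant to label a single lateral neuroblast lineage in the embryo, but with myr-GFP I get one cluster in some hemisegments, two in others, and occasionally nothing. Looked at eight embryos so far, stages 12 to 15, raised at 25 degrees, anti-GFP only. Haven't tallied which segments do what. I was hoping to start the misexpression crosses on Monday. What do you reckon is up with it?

My guess is that it's labelling a second lineage some of the time and firing stochastically in the intended one, both common with splits. Some of the pattern could be segment-specific, though, and the blanks may just be late onset in your youngest embryos. One lineage can also look like two clusters if its cells migrate apart.

Tally your eight embryos by segment, side and stage first. The same segments behaving alike suggests real segmental differences, blanks confined to young embryos suggest onset, and left-right mismatches suggest stochastic expression. Then follow the myr-GFP neurites. Clusters sharing a bundle are probably one lineage, whereas separate bundles in different positions suggest two. If the second is confined to the thorax, it could come from a neuroblast the abdomen lacks (NB2-3, NB5-7 or the provisionally named NB3-4), all of which should stain for Msh at stage 12.

Before Monday, if you can, stain about 20 stage 15 to 16 embryos with a marker for the intended lineage, plus Engrailed for position. Check stage 11 with Deadpan too if you need expression in the neuroblast itself.

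I'd still set up the crosses, including a UAS reporter so you can score only expressing hemisegments. If it's segmental, use the reliable segments. If it's weak or patchy, try 29 degrees or two copies of each hemidriver, though either may strengthen off-target expression. If a second lineage keeps appearing and would confound your readout, try another hemidriver pairing.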